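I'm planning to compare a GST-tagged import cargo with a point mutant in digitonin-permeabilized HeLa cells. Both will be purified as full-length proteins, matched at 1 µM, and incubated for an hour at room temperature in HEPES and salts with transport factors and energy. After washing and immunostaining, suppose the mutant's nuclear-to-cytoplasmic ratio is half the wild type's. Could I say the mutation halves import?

A reviewer might first suspect unequal input, but you are matching full-length proteins. The harder issue is that you measure an insoluble structure after soaking it in protein. Whatever clings there through accumulated weak contacts gets counted with the real signal. In receptor-binding assays, for instance, the growth factor FGF1 can stick to the supporting beads themselves, for unknown reasons, and disguise a defective receptor.

Your beads are the cytoplasmic remnants, and they sit in the denominator. If the mutant sticks enough to double the cytoplasmic signal, its ratio halves with no change in import. So that conclusion wouldn't yet follow.

Run both proteins with 0.01% Triton X-100. Qualitatively, this reduces remnant binding a little more than 1% BSA does, and leaves nuclei importing and closed to antibodies. Confirm that in your cells with anti-PARP, omitting the staining detergent and using 0.25% Triton as the positive control. Then check that accumulation needs receptors and energy, and see whether the mutant's deficit persists in nuclear intensity too.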